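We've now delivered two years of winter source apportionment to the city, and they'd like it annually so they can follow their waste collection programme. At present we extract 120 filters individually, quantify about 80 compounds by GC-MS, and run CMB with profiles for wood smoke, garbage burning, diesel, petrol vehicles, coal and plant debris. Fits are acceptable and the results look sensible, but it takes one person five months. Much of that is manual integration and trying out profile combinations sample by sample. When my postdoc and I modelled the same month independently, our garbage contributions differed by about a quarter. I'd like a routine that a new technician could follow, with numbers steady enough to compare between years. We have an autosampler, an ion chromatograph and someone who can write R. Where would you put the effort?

I'd fix the modelling rules first, since that 25% disagreement could hide the programme's effect.

1. Freeze one set of profiles, fitting species and acceptance limits, script it in R, and rerun both previous winters. Before freezing, add a gas profile if natural gas or LPG is burned locally, since its PAHs can otherwise inflate garbage despite its tiny OC share. Use alternative profiles only for a sensitivity range.
2. Pool equal filter areas into about 24 composites by site and fortnight or week. You lose daily detail, so archive the remainder and validate against your existing results.
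3. Quantify only the 20 or so fitted compounds, using overnight sequences and automatic integration with flagged peaks reviewed.
4. Run a blank and a retained reference filter with every batch to catch drift.

Report garbage's share of OC alongside its concentration to reduce weather effects. Chloride by ion chromatography is a cheap, though nonspecific, cross-check.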